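An inspection misleads when the property inspected can stay normal while the essential one is lost. Complexes of polymer and silencing RNA, precoated with surfactant, show the expected size and charge in buffer. Cells may nevertheless take up almost none, possibly because the complexes come apart in medium.

Silicone fibers spun within a temporary shell containing zinc oxide also look normal, since the shell supports them regardless. After curing and washing they can fuse into a film that barely passes air, possibly because the particles hinder curing. Neither inspection reaches the part that fails.

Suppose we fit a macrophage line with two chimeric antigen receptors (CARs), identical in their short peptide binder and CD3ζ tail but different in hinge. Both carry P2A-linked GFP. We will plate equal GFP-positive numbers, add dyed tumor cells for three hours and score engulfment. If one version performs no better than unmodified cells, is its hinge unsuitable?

Green fluorescence corresponds to the well-sized particle and the smooth shell: it can persist whether or not the receptor does. In T cells, a P2A-linked marker can indicate good transduction while one of two related CARs is almost undetectable. This is unexplained and rests on little evidence, so in macrophages it is a possibility to check. Unchecked, it could turn failed expression into a false verdict on the hinge.

1. Before normalizing on GFP, blot both cultures and unmodified cells with an antibody to cytoplasmic CD3ζ.
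2. Include T cell lysate, since macrophages won't provide the endogenous 16 kDa control band.
3. Look for the CAR at roughly 0.11 kDa per residue, plus glycosylation. Divide its signal by the loading control and GFP-positive fraction.
4. If it is faint or missing, sequence the plasmid and retest without the marker cassette.
5. Compare hinges only in a shared format with similar CAR levels, noting that the blot does not establish surface display.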